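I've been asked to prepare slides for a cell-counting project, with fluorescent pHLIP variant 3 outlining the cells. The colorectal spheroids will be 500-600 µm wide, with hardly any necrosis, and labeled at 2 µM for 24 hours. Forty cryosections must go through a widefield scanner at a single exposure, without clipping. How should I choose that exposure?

A fixed exposure needs advance knowledge of where the maximum lies. With a stain applied from outside, I'd instinctively look at the surface. But this one binds conditionally, and has a whole day to do it. Wherever a label is captured and seldom released, it can pile up, even at the end of a slow supply route.

Acidity favors capture in the middle of these spheroids. If I filled the camera's range using the edge, or a shallow first section, I'd saturate the central cells and merge their outlines.

The profile to plan for is a moderate, nonspecific outer 50 µm, a dim band at roughly 50-100 µm, and a core much brighter than either. Retained peptide probably more than makes up for limited penetration. I'll therefore preview several 5 µm equatorial sections and set the exposure on the brightest core, leaving some headroom. A parallel slide labeled with non-inserting K-pHLIP should show a rim without a bright center. Before scanning all forty, I'll check that cells in the trough remain countable at the exposure the core allows.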